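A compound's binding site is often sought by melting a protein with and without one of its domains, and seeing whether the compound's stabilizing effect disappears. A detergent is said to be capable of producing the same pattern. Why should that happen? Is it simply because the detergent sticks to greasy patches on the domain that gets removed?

Start with ΔTm = Tm(additive) − Tm(vehicle). Anything favoring folded over unfolded protein makes this positive, with or without a pocket. Losing the shift upon truncation therefore shows only that stabilization requires the deleted region. In human Hsp70, the detergent CHAPS gives just such a 1–2°C shift. Nonspecific sticking is a possible but unproven cause.

Labs' results differ, so measure ΔTm on every construct with CHAPS at your compound's concentration. A match leaves the site unresolved, while no shift or an opposite one leaves the domain a candidate. Assign it only with structural evidence or saturable, domain-dependent binding.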